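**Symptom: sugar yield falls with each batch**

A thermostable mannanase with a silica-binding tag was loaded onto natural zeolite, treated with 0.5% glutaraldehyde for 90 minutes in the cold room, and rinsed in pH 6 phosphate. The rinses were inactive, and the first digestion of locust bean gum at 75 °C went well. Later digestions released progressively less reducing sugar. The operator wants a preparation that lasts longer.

The usual response is to blame enzyme damage and reduce the glutaraldehyde, but this worsens any loss through leaching. The tag binds reversibly, and the mineral has no amines to react with. Only links between proteins secure the enzyme, and cold 0.5% treatment may leave around half unsecured. Inactive rinses cannot exclude this, since the tag resists rinsing.

**Diagnosis:** Extract freshly treated particles three times for five minutes with room-temperature 1 M betaine, pH 6. Run uncrosslinked particles too, which should shed their enzyme. Assay the input, extracts and solids. Mannanase in the treated sample's extracts means more crosslinking is needed. Poor total recovery points toward damage or hindered diffusion.

**Remedy:** Suspend 10 mg of zeolite carrying about 40 µg of enzyme in 120 µL of buffer plus 80 µL of 25% glutaraldehyde, giving 10%. Rotate for 90 minutes at 4 °C, wash three times and repeat the extraction.

**Caution:** This dose has limited testing and causes clumps that may exclude bulky gum. If protein allows, find the lowest dose that prevents release, and confirm reuse on gum.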